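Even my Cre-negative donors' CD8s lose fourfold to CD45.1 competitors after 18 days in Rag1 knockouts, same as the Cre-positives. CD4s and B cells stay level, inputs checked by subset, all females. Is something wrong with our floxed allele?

Probably not. My first suspect is the CD45.1 competitor that both groups share. In CD45.2 Rag hosts, its CD8s can outperform ordinary B6 cells by this much while CD4s and B cells stay level. The cause is unsettled: they may react mildly to the host, and conventional B6.SJL stocks also differ from B6 at more than CD45. The equal losses suggest that deletion adds little in this assay, provided it is efficient.

The other candidates are your line's background, such as a different substrain or linked 129 DNA, and then the allele itself, through a retained neo cassette or unnoticed germline deletion.

One transfer should separate these. Compete ordinary B6 cells and Cre-negative floxed cells against the same CD45.1 stock, with four or five hosts each and the same 18-day readout. Add colony mates lacking the floxed allele if you have them. If everyone loses fourfold, it's the competitor. If only your colony loses, regardless of genotype, it's background. If only floxed cells lose, suspect the allele or its flanking DNA. Meanwhile, PCR for the deleted allele and cassette, and compare target expression in Cre-negative and B6 CD8s.

If it is the competitor, keep a Cre-negative baseline in every experiment, because the size of the bias varies. You can try a coisogenic CD45.1 line such as JAXBoy, but confirm that it ties with B6, since any reaction to host CD45.2 would remain. Your existing Cre-positive versus Cre-negative comparison is still useful, since both faced the same opponent.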